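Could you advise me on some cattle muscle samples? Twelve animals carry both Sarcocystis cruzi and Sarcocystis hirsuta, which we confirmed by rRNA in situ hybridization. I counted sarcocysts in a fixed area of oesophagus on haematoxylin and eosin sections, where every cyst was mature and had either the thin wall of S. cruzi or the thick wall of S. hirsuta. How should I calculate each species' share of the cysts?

Divide each species' cyst count by the sum of the two, separately for each animal, and report the number counted beside the percentage. That denominator would be doubtful if the counts came from species-specific probes, which can pass their controls and still miss parasites in mixed infections. You would then need a genus-wide probe on an adjacent section of every specimen to reveal any shortfall. However, you found the cysts with a routine stain and identified them all by their walls. Probe sensitivity never entered your counts, so the ordinary proportion is appropriate.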